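A geneticist who keeps only the DNA positions successfully read in nearly every genome may conclude that a population has little diversity. But variable positions fail most often, so the filter has removed much of the variation being sought. Tidying biases a result whenever the chance of being discarded is tied to the thing measured.

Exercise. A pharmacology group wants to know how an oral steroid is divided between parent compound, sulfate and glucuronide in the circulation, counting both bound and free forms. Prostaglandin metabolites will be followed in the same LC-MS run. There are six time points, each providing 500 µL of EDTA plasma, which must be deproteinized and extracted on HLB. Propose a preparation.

Solution. Start by asking what gets discarded, and whether every compound is equally likely to go with it. If not, totals fall and proportions shift toward the survivors. Deproteinization corresponds to the site filter, and the compounds most readily caught in protein correspond to the variable positions. If the parent is caught more than its glucuronide, for example, the group will overestimate conjugation. The resemblance is only logical, and while a geneticist can relax the filter, leftover protein would foul the column.

The remedy comes from experience with plasma: proteinase K improves recovery, probably by freeing bound compounds, whereas phosphoric acid pretreatment can reduce it. After adding internal standards, digest with 0.4 mg/mL enzyme and 5 mM CaCl2, shaking at 37 °C for 15 minutes. Precipitate with 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, spin, and load the supernatant onto HLB after diluting it to 25% methanol. Compare digested and undigested aliquots for each compound, using raw peak areas because internal standard ratios conceal losses.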